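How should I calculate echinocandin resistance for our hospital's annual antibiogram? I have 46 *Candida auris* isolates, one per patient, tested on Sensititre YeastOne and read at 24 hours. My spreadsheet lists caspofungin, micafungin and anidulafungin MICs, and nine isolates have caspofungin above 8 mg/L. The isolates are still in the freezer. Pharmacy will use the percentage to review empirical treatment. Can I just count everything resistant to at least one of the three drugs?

**Best answer:** That count could substantially overstate resistance. The dye reports metabolism, and inhibited cells can turn every caspofungin well pink even when *FKS1* is wild type. True mutants also produce pink rows, so your nine isolates could include both.

Retest those nine before calculating anything. Wherever caspofungin is pink throughout at 24 hours, examine the well bottoms with a magnifying mirror. Ignoring color, take the lowest concentration with about 50% less growth than the drug-free control, and note that endpoint. Keep ">8" only if no well qualifies. If a row changes color, use its first purple or blue well.

Next, check the color-read micafungin and anidulafungin MICs for all 46. Send any isolate above 0.25 mg/L for either drug for *FKS1* sequencing or confirmatory testing, because the tentative CDC breakpoint of 4 mg/L misses many mutants. Report confirmed resistance and unresolved flags separately, and never count an isolate on caspofungin alone.

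Growth reading is off-label, and both it and the screening threshold have limited support. Check them against sequenced isolates and reference microdilution first.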